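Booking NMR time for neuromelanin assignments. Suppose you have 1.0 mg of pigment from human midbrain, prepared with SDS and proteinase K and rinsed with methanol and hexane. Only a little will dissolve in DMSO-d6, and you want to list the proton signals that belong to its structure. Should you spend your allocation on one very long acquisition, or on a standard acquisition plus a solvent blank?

Choose standard acquisitions and a blank, but book time for three extracts. Even washed pigment can release separate compounds that a solvent blank lacks, and extra scans only show them more clearly.

1. Stir the solid very slowly in 0.7 mL of DMSO-d6 for 48 hours, centrifuge and keep the supernatant. This captures what leaches readily.
2. Extract that same pellet twice more with fresh solvent. This matters most, because it separates removable signals from persistent ones.
3. Record all three identically with an internal standard, so that intensities are comparable. Discount peaks found in a tissue-free blank taken through the same tubes and reagents.
4. Compare each peak with the persistent dolichol signal at 5.1 ppm. Peaks at 3.7, 4.6 and 5.5 ppm disappear when present, as does 7.2 ppm on thinner evidence.
5. Word assignments carefully, since washout does not prove foreign origin and persistence does not prove covalent attachment.
6. If everything fades together, the soluble pool is running out, so use diffusion spectroscopy on the first extract. Otherwise, continue until ratios settle and assign from the later extracts.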